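A hasty reader, finding that deletion of a mouse gene changes nothing, would call the gene dispensable. Yet in one Atf4 line, the DNA inserted to allow deletion already disrupts splicing. The control mice lack the protein too, so removing the gene has nothing left to reveal.

Light-activated disinfectant coatings can be undersold as well. Bare roughened plastic takes bacteria out of suspension, probably by adhesion, whereas coated plastic in darkness takes few. Subtracting the bare result removes a loss that the coated surface hardly suffers. In both cases, the control produces the very outcome being sought.

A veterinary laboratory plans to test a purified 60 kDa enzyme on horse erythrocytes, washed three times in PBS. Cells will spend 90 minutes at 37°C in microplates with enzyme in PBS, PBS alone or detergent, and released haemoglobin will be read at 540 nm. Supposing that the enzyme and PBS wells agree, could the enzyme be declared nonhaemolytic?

The zero here is itself a treatment, and whatever damage it alone causes will be deducted from the result. Washed red cells can lyse appreciably in protein-free PBS, while added protein can protect them, probably by coating surfaces and membranes. Like the bare plastic, the PBS wells may therefore carry a loss that the test wells escape. The enzyme could prevent some lysis, cause as much again, and appear idle. Whether horse cells show this gap needs checking.

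Agreement would establish only that lysis did not exceed that in PBS. A coating can serve as its own control in darkness, but this enzyme has no such switch and needs a stand-in. Run bovine serum albumin (BSA) at equal molarity in the same buffer, and calculate percent haemolysis from absorbances as 100 × (test − BSA) / (detergent − BSA). Report PBS separately, and confirm any small excess with a dose series and a second inert protein.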